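A bacterial protein can bind a signalling nucleotide yet score just below a screen's cutoff, probably because other proteins in the extract raise the background. Retesting only hits never finds it. Screening everything again with a background-suppressing competitor can.

Root DNA with dreadful absorbance ratios can still amplify, since contaminants that absorb ultraviolet light need not inhibit polymerase. Rejecting extracts on purity wastes usable samples, as a trial PCR would reveal.

Each filter discards good candidates before anything independent tests them.

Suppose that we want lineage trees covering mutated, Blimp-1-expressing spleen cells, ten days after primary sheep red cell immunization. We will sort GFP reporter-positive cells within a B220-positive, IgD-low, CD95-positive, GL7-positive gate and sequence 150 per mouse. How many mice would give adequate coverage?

A fixed entry requirement omits the same class in every replicate.

| Case | Requirement | Loss |
|---|---|---|
| Screen | High score | Borderline binders |
| Roots | Good ratios | Usable DNA |
| Sort | GL7 | Mutated GFP-bright cells |

GL7 seems to decline as Blimp-1 increases, so extra mice would still give trees short of late-stage cells.

Fix the gate first. Within B220-positive, IgD-low, CD95-positive cells, collect all GL7-positive reporter cells plus the GL7-low or negative bright ones. Not every reject merits rescue: GL7-negative dim cells are mostly germline, so discard them. In a pilot, count each fraction and sequence a few cells from each, rejects included. Calculate mouse numbers from the scarcest fraction you keep.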